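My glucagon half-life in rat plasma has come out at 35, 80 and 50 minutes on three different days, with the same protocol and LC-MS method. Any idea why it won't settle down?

My best bet is that the plasma's protease activity differs between days. Lot, haemolysis, thaw history and anticoagulant all matter, with EDTA suppressing metallopeptidases. Make one pool, freeze single-use aliquots at -80°C, and thaw and prewarm them identically.

Next is pH. Plasma loses CO2 during storage and shaking and can drift above pH 8, changing enzyme activity. Add about 25 mM HEPES, adjust to 7.4, and check again at the end.

The third candidate is glucagon itself, which aggregates and sticks to surfaces. Use single-use stocks in dilute acid and low-bind tubes, and put the internal standard in a cold, acidified organic quench so digestion stops promptly.

First, overlay your three existing curves on a log scale and refit over the same window, excluding points below the quantitation limit. Differing time-zero responses suggest stock or recovery trouble, while matching starts with different slopes suggest the plasma. Then run two of the plasma batches side by side, buffered and unbuffered, from one fresh stock. Sample duplicates at 0, 10, 20, 40, 60, 120 and 180 minutes. A gap that closes with buffer implicates pH, and one that persists implicates the batch.

If it still wanders, check the plasma samples for methionine-oxidized glucagon (+16 Da). It's uncleaved, so add its area to the parent's if you're measuring proteolysis. Beyond that, include a reference peptide every time and make comparisons within runs. Around 20% variation between days is ordinary.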